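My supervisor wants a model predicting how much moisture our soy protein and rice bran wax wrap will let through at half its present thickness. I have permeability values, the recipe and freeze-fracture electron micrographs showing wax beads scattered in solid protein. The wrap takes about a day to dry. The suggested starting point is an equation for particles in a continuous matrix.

That equation assumes the wax is distributed throughout. If some forms skins, I need resistances in series, and the skins could dominate. Halving the thickness might then have quite a different effect.

My micrographs can't decide this. They show fracture relief, in which a waxy zone can blend into protein, and beads inside don't rule out wax outside.

Before fitting anything, I'll add Sudan III to the wax, emulsify and cast as usual. I'll inspect cross-sections at roughly 200× with differential interference contrast, alongside a wax-free control to recognize edge artifacts. Then I'll survey several spots on each face by electron microscopy for waxy crusts. I mustn't skip the tray side just because wax floats.

If colored bands accompany the beads, I'll model surface layers and a particle-filled core. If dye spans the section and the faces agree, the suggested equation is reasonable. Hidden layering isn't established for every recipe, and thinner wrap dries sooner, so I'll check both thicknesses.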